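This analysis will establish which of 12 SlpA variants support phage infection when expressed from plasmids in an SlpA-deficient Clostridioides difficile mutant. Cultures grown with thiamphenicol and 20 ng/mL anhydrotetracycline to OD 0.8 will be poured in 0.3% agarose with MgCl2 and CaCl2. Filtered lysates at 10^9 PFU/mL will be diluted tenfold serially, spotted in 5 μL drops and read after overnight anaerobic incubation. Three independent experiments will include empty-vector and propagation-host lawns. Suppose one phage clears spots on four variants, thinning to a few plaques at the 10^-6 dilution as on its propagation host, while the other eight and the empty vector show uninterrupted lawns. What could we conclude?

The informative detail is the presence of separate plaques at the 10^-6 dilution. An undiluted spot delivers about five million PFU, and clearing there could reflect killing by massive attachment or by endolysin or bacteriocins carried over in the lysate. At 10^-6, however, a 5 μL drop contains only about five PFU, and any lytic contaminant has been diluted a millionfold. Such substances would give a clearing that fades with dilution, whereas each discrete plaque requires repeated rounds of infection starting from one particle. Seeing a few plaques, just as on the propagation host, therefore establishes productive infection.

The four variants will be scored as supporting infection by this phage, with an efficiency of plating of roughly one. Counts this small support agreement in order of magnitude, so we will not rank the four against one another. The uninterrupted empty-vector lawn shows that susceptibility depends on the introduced slpA, and it also confirms that the lysate does not clear this background nonspecifically.

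The other eight will be scored as not supporting detectable infection under these expression conditions. With no plaques even in the undiluted spot, their efficiency of plating is below roughly 10^-6.

If the pattern holds across the three experiments, we will conclude that this phage requires SlpA and that any one of these four variants is sufficient to make the mutant susceptible, as expected if SlpA is its receptor.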